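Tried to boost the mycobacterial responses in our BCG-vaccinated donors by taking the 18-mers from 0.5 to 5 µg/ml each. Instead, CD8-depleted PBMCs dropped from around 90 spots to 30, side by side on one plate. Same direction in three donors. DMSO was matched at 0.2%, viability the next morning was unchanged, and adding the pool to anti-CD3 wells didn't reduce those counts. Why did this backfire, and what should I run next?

My best bet is that you overshot the optimum for these CD4 cells. With 18-mers, about 0.3 µg/ml each is often enough for them, and the tenfold higher doses that suit CD8 cells can lower CD4 counts. The mechanism is uncertain, but strong, sustained stimulation can shut down or kill sensitive antigen-specific cells. Your controls argue against general toxicity, but losing 60 responders wouldn't register in bulk viability or among all the cells responding to anti-CD3.

The other main candidate is the pool itself. At ten times the load, irrelevant peptides may interfere with processing or class II loading, or hydrophobic ones may aggregate and take your epitopes out of solution. Anti-CD3 bypasses peptide presentation, so it would miss both.

First look at the well images, because large merged spots or a dark background can make the reader undercount. If they're clean, titrate the pool at 0.05, 0.15, 0.5, 1.5 and 5 µg/ml each, in triplicate with matched DMSO. Alongside it, titrate a known stimulatory peptide, or your best small subpool if you haven't mapped one. Also hold that peptide at 0.5 and add the remaining, nonstimulatory peptides at 5.

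If the single peptide also falls off at high doses, that supports overstimulation, and you should work at the peak. If it only drops when the others are added, split the library into pools of 10 to 20. Check the top dose in medium under the microscope for precipitate, and redissolve and pool any troublesome peptides separately. If it remains unclear, compare 0.5 and 5 by flow, with CD154 and IFN-γ at six hours, then activation markers and annexin V the next morning. A good early response followed by loss of those cells would favor activation-induced death.

For now, stay at 0.5 µg/ml, since 90 spots is a respectable BCG response. For more signal, try 300,000 to 400,000 cells per well if you're below that. A ten-day expansion with IL-2 helps with weak donors, although it no longer measures ex vivo frequency.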